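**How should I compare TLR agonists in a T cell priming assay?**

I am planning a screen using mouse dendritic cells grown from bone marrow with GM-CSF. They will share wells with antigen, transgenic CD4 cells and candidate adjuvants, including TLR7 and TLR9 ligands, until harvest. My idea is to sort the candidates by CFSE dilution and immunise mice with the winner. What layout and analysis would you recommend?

Cross a nitric oxide synthase inhibitor with a cyclooxygenase inhibitor, and score every candidate for both stimulation and suppression. These dendritic cells already prime well, and TLR7 and TLR9 ligands make them release enough nitric oxide and prostaglandin E2 (PGE2) to drive division below antigen alone. Expect little recovery from blocking nitric oxide, modest recovery from blocking PGE2 production, and far more from doing both.

1. Seed 48-well plates with 1×10^5 dendritic cells and 5×10^5 labelled T cells per well. With OT-II cells, test vehicle and each candidate with and without 25 μg/ml ovalbumin.

2. Run four versions of everything from the outset: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both.

3. Include uninhibited wells with 0.1 μM cognate peptide to separate candidates that wipe out the response to protein.

4. Assay nitrite by Griess reaction, and PGE2 and IFN-γ by ELISA, on days three to four. Read CFSE, viable numbers and CD4 death on day four, including in antigen-free wells. Where rescue falls short, titrate against residual mediators.

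5. Divide each response by its own arm's antigen-only control, which also rises with inhibitors. Report the double-inhibitor ratio as stimulation. Report the solvent ratio, with mediators and death, as suppression.

6. Check whether the pattern survives a two-week culture of 5×10^3 T cells with 1×10^5 dendritic cells, refreshing the medium. Add congenic reference cells at harvest, and multiply the number added by the ratio of target to reference events.

7. Compare finalists in mice around day eleven, because they may be indistinguishable on day four.

Do not let rescued proliferation pick those finalists alone. A candidate with milder suppression and less nitrite and PGE2 may outperform the rescued winner in animals. This rests on limited correlative evidence, which is why the last step matters. The inhibitors are assay tools, so do not expect them to improve immunisation.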